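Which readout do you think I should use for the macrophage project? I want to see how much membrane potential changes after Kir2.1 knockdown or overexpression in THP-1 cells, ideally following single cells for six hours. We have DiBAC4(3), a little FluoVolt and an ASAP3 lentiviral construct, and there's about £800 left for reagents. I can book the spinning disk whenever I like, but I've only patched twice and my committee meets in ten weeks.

Use DiBAC4(3) on the spinning disk. Overexpressed Kir2.1 can shrink and shift ASAP3's response, mimicking or hiding a voltage difference even after gramicidin normalisation. Whether native levels interfere is unknown, so ASAP3 would need patch calibration in every condition, which is unrealistic in ten weeks. FluoVolt tends to internalise, so save it for short cross-checks.

1. Spend weeks 1 to 4 and most of your budget establishing knockdown and overexpression in undifferentiated THP-1 cells.
2. By week 6, differentiate them and pilot imaging every five minutes at 37°C, checking that 50 mM potassium brightens them. DiBAC4(3) also reflects uptake, so equilibrate first, keep it in the bath and track drift in controls.
3. Run three independent experiments by week 9, ending each with gramicidin to normalise every cell to roughly 0 mV.

Report relative changes unless a colleague can patch a calibration. If six-hour traces drift, switch to endpoint comparisons, which should still give your committee a result.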